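**Scheduling knockout comparisons**

A neuroscientist who destroys serotonin fibres in a rat's orbitofrontal cortex would naturally expect the loss to last. Yet serotonin can return to normal in about three months, probably through regrowth, making a successful lesion look failed. Any system that recovers can hide an effect from a late assay.

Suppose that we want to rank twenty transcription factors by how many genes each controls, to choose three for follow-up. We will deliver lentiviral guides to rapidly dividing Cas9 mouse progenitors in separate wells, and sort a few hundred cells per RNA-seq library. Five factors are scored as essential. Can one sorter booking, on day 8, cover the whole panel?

That booking leaves a week for recovery to go unseen. The knockout is our lesion, and expression our serotonin assay. Here recovery might come from compensation or from functional cells overtaking knockouts, and a major regulator could finish near the bottom of the ranking.

Even in sorted pools, and for non-essential genes, a strong response on days 3–5 can disappear by about day 7. Experience varies between labs, so verify the window.

1. Pilot a few factors on days 2, 3, 4, 5 and 7, with same-day controls.
2. Book the earliest days giving reproducible signatures.
3. Without a pilot, book day 2 for essential factors and day 4 for the rest.
4. Leave any factor with only a late null unranked until it is tested earlier.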